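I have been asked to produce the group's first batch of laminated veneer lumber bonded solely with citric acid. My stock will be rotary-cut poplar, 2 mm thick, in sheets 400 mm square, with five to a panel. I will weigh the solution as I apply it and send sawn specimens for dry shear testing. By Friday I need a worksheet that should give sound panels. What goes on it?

An acid-treated poplar face bonds well to an untreated one, but two equally treated faces delaminate severely. So my habit of wetting both sides of a joint has to go. The failure is only briefly documented, and I can't say whether placement or the extra acid is to blame. That means I can't trust half a coat on each side either. One ordinary coat works in both cases.

Each face is 0.16 m², so 134 g/m² comes to about 21.4 g of 50% solution. I'll spray that on one side of four sheets and pencil a cross there. After 6 hours at 60 °C, I'll stack them crosses up, grain parallel, with the bare sheet last.

I'll press at 180 °C, with 5 minutes at 1.5 MPa, 10 at 3.0, 2.5 at 1.5 and 2.5 at 0.5. I'll inspect the first panel for delamination and expect dry shear of nearly 3 N/mm². If it opens, I'll check the crosses first. The worksheet will specify one sprayed face in every joint.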